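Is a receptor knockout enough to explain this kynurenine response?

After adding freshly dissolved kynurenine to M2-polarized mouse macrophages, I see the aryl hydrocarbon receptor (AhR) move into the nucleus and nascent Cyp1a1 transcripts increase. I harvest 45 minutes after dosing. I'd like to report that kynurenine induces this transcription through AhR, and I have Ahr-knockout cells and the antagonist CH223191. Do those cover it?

Yes, they do. Conversion to quinolinate becomes a concern when macrophages sit in kynurenine for days and slowly acquire a phenotype such as high CD206. You are measuring AhR's own movement and a classic target within 45 minutes, well before that buildup.

Compare vehicle and kynurenine in wild-type cells, antagonist-pretreated cells and knockouts, using independent preparations and a known AhR agonist as a positive control. If both interventions abolish induction, call the transcription AhR-dependent. Keep the claim to this early response.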